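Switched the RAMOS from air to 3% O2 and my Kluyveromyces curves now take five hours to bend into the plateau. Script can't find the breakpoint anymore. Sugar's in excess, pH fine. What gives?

Most likely the bend is real and there is no longer a sharp breakpoint. At 3% O2, the same uptake removes a sevenfold larger share of headspace oxygen. It falls during valve closures and across cycles as respiration rises, shrinking the driving force and probably adding to the rounding.

Saturation is also only about 30 µM, against roughly 220 on air. Respiration may start slowing while a sizeable part of the driving force remains, so OTR creeps towards its ceiling as biomass accumulates. Oxygen-limited Kluyveromyces also grows more slowly and may ferment, stretching the bend further.

I'd have the script fit the early exponential phase, only where ln(OTR) is linear, and report when OTR stays 10% below that extrapolation for three readings. Report the plateau separately, and reprocess the air runs the same way. If there's no clean exponential stretch, lower the inoculum or fit an oxygen balance with Monod uptake and measured headspace oxygen.

Three checks will help show what contributes:

- Compare plateaus at identical fill and shaking. You should get about one seventh of an oxygen-limited air plateau, or slightly less. Much more suggests air ingress or a wrong blend.
- Look at the raw oxygen signal in a medium-only flask. Drift over hours points to gas flushing or sensor settling, so equilibrate longer and calibrate on the 3% mix. Downward drift only in the cultures points to headspace depletion.
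- Check the oxygen drop during each stopped-flow phase. If it exceeds roughly a tenth of the starting value, shorten that phase, though this may not restore a sharp corner.

If you need the actual onset of limitation, add a dissolved oxygen spot to a parallel flask.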